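Skimming a protocol for infected leaves, I could mistake the medium-speed spin for mere debris removal. Yet its pellet supplies most of the pathogen protein that can be captured with the plant's uptake compartments, probably because the vesicle coat used as a handle persists on larger structures.

Biofilm staining has a similar trap. Dye is dissolved out with ethanol and read as a measure of the film, but treated films can hold more back, hiding a real increase until acetic acid releases the rest. In both, the signal leaves with something headed for the bin.

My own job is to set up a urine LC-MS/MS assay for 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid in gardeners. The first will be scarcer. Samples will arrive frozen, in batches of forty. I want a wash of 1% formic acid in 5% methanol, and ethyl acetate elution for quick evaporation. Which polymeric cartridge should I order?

I too will discard something, and whatever clings to it will read low. The spent cartridge is my pellet or stained vial, and ethyl acetate is my ethanol. A poor choice could make exposed gardeners look unexposed.

The analogy can't rank sorbents, so that I have to know. With these solvents, Oasis HLB gives about a tenth of the phenolic acid and Bond Elut Plexa nearly all. For the neutral imidacloprid metabolite, it is roughly the opposite.

I'll try both on pooled urine, with blanks and three aliquots spiked before extraction and three after, dividing the areas to get recovery. If neither suits both compounds, I'll take Plexa for the scarce acid and give the neutral its own labelled standard. Validation spike levels can wait until then.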